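A whole mouse glows when the BCMA gene drives Cre, an enzyme used to switch on a permanent, heritable label. Yet in adults that gene is specific to antibody-secreting cells. It probably fires briefly in the very early embryo, where adult surveys never look.

My other reading concerns SMI-32, an antibody used to recognise pyramidal neurons. In macaque cortex it also stains some cells that are probably interneurons, whose receptors can then be ascribed to the wrong class. In both cases, I notice, "specific" extends only as far as somebody has looked.

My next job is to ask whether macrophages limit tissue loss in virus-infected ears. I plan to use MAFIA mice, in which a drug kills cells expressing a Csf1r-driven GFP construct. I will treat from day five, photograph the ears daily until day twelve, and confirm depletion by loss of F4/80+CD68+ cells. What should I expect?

Csf1r is my BCMA, a driver that may reach more cells than I intend. My confirming stains are my SMI-32. The overlooked cells here are Ly6G+, and removing them worsens tissue loss. So I may well see more damage, and could wrongly credit macrophages with protection.

They carry the construct's GFP in the infected ear on day five, so I can't assume that starting treatment then will spare them. These cells build up after monocytes and probably don't derive from them, yet can be simultaneously GFP+, F4/80+, CD68+ and mononuclear. None of those features tells me what I have killed.

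I'll stain Ly6C and Ly6G (1A8) and count both subsets with and without ablation, expecting to lose roughly three quarters or more of all CD11b+ cells. I'll add anti-Ly6G and isotype groups for comparison, and check CX3CR1 in separate mice, since both reporters use GFP.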